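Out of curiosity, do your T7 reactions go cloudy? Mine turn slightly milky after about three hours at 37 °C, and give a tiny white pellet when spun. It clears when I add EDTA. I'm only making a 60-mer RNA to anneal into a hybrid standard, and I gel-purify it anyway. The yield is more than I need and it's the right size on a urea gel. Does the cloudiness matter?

No, it doesn't matter here. Cloudiness is common in productive T7 reactions and is almost certainly magnesium pyrophosphate. Each nucleotide added releases pyrophosphate, which precipitates with magnesium, and EDTA dissolves it by chelating the magnesium.

With plenty of RNA of the right size, carry on as you are. At the end, after any DNase step, add EDTA in slight excess over the magnesium (usually 30 to 50 mM final) and let it clear before gel purification. This also releases any trapped RNA and protects against magnesium-catalysed cleavage when you heat the sample.

If you ever need more yield, inorganic pyrophosphatase at about 1 to 5 units per ml prevents the precipitate and keeps magnesium available.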